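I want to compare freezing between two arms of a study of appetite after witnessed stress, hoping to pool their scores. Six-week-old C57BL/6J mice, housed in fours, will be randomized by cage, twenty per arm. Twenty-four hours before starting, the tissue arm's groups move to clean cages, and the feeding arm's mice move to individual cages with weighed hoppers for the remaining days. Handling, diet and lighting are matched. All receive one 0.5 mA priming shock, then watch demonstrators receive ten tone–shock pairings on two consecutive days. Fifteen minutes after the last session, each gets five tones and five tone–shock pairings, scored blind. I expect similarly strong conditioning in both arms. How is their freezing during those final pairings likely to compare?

I need to know whether these arms are the same kind of animal by the time the final pairings begin. Strain, age, handling, diet and lighting match, and scoring is blind. Both arms get a fresh cage at the same time, so novelty is matched too. The priming shock could cause some generalized freezing, but it is given to everyone. Weighed hoppers don't imply food restriction, so I have no reason to invoke hunger.

That leaves the individual cages. They are there to measure intake, but they also take away three cagemates from an adolescent mouse. The separation starts a day before the procedure and continues throughout it, so these mice will have been alone for about three days by the test. They also lose huddling, and they recover from each stressful session alone, while the tissue arm returns to companions.

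Can I dismiss that as too brief? I don't think so. A day or so alone can change arousal and social motivation at this age, and the training here is itself social. What an observer learns depends on how it attends and responds to a distressed mouse, so housing acts directly on the process I want to hold constant.

The direction is less certain. Losing the calming effect of cagemates could heighten fear. On the other hand, isolation could weaken the vicarious learning, and a more aroused mouse may move about when it would otherwise freeze. Since freezing here builds on what was witnessed, I lean towards less of it in the isolated mice.

Would five direct pairings erase the difference? They might if both arms reached a ceiling, but freezing during those pairings is an acquisition curve. Its early points reflect what the mice bring with them, and any change in how they express fear persists throughout. Even matching final scores wouldn't establish equivalent learning. Nor can I adjust for housing afterwards, because it coincides exactly with arm.

So I expect the feeding arm may well freeze less, with more confidence that equivalence is unsafe than in the direction or size of the gap. I wouldn't pool under this design. Since intake needs individual cages, I would house the tissue arm individually on the same schedule, and pool from that matched design.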